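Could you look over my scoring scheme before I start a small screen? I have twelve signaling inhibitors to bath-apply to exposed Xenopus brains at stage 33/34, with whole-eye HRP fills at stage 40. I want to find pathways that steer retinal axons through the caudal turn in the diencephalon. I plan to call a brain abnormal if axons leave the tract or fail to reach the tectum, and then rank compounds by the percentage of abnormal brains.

Add a width measurement before you discard any compound. A drug can halt many axons at the turn while the remainder reach the tectum without straying, and your scheme would pass those brains as normal.

1. Define the turn's landmarks, the tract edges and the downstream search limit on pilot controls.
2. Working blind, measure straight across the tract at the turn (W1) and at its widest point afterward (W2).
3. Test W2/W1 against vehicle-treated siblings, using every well-filled brain, however good its tectum looks. Expect about 1 in controls, while a substantial stall might halve that. Enter zero if nothing passes the turn, and count tracts ending before it separately.
4. For hits, inspect both widths for spreading and confirm that axons end at the turn. If endings are dispersed, label later to test for slow growth.

Keep your misrouting score, because a wrongly directed tract can retain its width. The ratio has not been tested directly against turn angle, so record angles too and see what each detects.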